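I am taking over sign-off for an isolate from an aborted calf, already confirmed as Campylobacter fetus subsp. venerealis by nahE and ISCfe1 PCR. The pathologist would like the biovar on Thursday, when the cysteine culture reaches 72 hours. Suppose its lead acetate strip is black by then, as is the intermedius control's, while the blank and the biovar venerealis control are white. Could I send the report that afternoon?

Some intermedius isolates need more than 72 hours to darken a strip, whereas biovar venerealis stays negative. That is why I would hold a white strip until day five, and follow it with L-cysteine transporter PCR if it remained white.

Mine, though, would already be black, and extra time only changes negatives. The controls would give me no reason to distrust the colour, and PCR has dealt with subsp. fetus, which usually produces hydrogen sulfide as well. On that result, I will sign it off as biovar intermedius on Thursday.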